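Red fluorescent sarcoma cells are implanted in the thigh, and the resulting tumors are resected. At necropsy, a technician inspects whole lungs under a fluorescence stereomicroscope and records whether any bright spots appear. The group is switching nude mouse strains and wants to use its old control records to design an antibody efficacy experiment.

The usual approach discounts the old positive rate slightly, which assumes that deposits will remain visible. However, a spot's brightness scales roughly with its cell number and must exceed tissue background. Hence observed rate = incidence × probability that an affected lung contains a bright enough spot. Smaller deposits in a new host can erase the second factor without altering the first. It follows that you should score evenly spaced histological sections from all lungs and power on that incidence. Experience elsewhere is mixed, so first compare fluorescence with histology in about ten untreated mice.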